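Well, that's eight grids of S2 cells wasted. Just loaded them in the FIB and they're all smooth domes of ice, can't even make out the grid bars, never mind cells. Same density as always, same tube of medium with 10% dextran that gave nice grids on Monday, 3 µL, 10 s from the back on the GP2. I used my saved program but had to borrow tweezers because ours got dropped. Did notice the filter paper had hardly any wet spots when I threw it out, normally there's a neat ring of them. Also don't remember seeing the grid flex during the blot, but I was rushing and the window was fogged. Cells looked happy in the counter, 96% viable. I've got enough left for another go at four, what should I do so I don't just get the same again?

The paper almost certainly wasn't reaching the grids properly. The borrowed tweezers probably hold them in a slightly different position, which would explain the dry paper and missing flex. Keep the cells, dextran and 10 s blot, and reset the contact before four.

- Check that the tweezers are straight and fully seated, and that the paper sits flat. Clear the window so you can watch.
- Blot a spare grid with 3 µL of your dextran medium. Advance the horizontal blot position in small steps until the grid flexes slightly, and check that the height lets the paper cover it.
- If you use the blot sensor, check that it triggers. It can miss when blotting from the back, in which case switch it off and set the position manually.
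- Once two or three successive blots shrink the drop and leave your usual wet spot, save a separate program and grip every grid the same way.

If contact is good but the drop stays, use fresh paper and glow discharge both sides again. Failing that, blot manually from the back.

Check for a wet spot after each real grid, and give a couple 14 s as insurance. If the FIB is free, screen the first two before freezing the rest. You want visible grid bars with cells as separate mounds.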